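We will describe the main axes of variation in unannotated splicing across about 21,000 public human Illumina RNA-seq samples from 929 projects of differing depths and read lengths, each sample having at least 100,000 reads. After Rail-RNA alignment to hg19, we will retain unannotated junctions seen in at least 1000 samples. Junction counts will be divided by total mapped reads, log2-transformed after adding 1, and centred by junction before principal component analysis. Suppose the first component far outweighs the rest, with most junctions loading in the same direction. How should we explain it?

Consider what a spliced molecule must survive to become a count. Extraction and library selection determine whether it is retained, sequencing must sample it, and its read must span the junction with enough sequence on both sides to align. Longer reads do this much more often. Dividing by mapped reads corrects neither that advantage nor dilution by ribosomal, intronic and other unspliced reads. Shallow libraries also leave rare junctions at zero, which division cannot repair. These effects can be severalfold and move most junctions together, and centring by junction preserves them.

The transformation matters too. If you add 1 to raw fractions, the logarithm is essentially linear, so a few abundant junctions or shallow outliers could dominate. Check whether the loadings are concentrated as well as sharing a sign.

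I would explain the first component as overall junction detection, probably driven mainly by read length, library preparation and depth. It is not evidence by itself for a global biological programme of unannotated splicing. Plot its scores against those variables, project and annotated junction reads per mapped read. Then rescale to counts per million annotated junction reads and repeat on comparable libraries, interpreting tissue differences only where they recur across projects.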